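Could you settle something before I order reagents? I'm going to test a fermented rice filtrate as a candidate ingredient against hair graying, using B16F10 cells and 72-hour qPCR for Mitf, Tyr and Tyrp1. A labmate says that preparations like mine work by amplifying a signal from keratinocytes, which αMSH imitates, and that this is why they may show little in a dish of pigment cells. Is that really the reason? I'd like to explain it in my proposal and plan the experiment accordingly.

That explanation is possible, but it hasn't been shown. Two weak stimuli might simply add together. What does happen is that a melanogenic extract can leave those genes unchanged in B16F10 monoculture, despite a good positive control, and raise them once low αMSH or keratinocytes are added. You can find out whether your filtrate does this without knowing why.

Treat cells with vehicle, 0.2 nM αMSH, the highest non-toxic filtrate dose, those two together, and 20 nM αMSH. At 72 hours, calculate 2^(−ΔΔCt) against β-actin, using 0.2 nM αMSH alone as the baseline for the combination.

The 20 nM dose must raise Mitf and Tyr, or the assay needs fixing. The 0.2 nM dose must do nothing, or it needs lowering. If the filtrate works unaided, leave the hormone out. If it fails both ways, try HaCaT co-culture without αMSH, using mouse-specific target and reference primers.

If only the combination works, keep the low hormone dose in later experiments and describe the filtrate as "active with αMSH priming", without assigning a mechanism.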